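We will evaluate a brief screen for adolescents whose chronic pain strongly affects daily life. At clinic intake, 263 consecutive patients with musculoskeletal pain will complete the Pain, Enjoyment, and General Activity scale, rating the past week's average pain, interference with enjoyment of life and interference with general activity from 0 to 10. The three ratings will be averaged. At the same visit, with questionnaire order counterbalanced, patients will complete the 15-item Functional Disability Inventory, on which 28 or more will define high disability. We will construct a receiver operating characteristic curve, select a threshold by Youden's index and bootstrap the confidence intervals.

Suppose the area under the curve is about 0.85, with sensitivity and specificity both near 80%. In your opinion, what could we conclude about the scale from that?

The score responds to how adolescents rate their pain and its interference, so it is worth asking whether the two interference items merely echo intensity. If they did, you could still see discrimination, because more intense pain tends to accompany greater disability. However, that relationship is usually moderate, and I would roughly expect intensity alone to give an area of 0.70–0.80. More importantly, your reference asks about difficulty with concrete activities. A score that identifies those patients works as a screen whichever item carries the signal. Comparing it with the intensity item alone would show what the other two add.

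Both instruments are also self-reports from one visit, so distress or a habit of rating everything highly could strengthen their agreement. Counterbalancing handles order effects but does not remove this. Still, with no real relationship to disability you would expect an area near 0.5, and response style alone is unlikely to lift that to 0.85.

Choosing and evaluating the threshold in the same patients will flatter sensitivity and specificity, probably by a few percentage points at this sample size. Repeating threshold selection within each bootstrap sample lets you estimate that optimism.

You could conclude that the scale discriminates well between adolescents with and without high self-reported disability at intake, supporting its use as a brief screen in similar clinics. It would miss about one in five highly disabled patients and flag about one in five of the others, with the exact threshold needing confirmation in a new sample.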